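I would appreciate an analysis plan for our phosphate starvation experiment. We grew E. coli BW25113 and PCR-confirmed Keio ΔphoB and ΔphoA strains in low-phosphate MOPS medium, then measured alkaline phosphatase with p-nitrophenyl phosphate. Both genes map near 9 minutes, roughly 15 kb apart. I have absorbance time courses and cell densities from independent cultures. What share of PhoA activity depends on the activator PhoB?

You can answer this with the strains and readings you have. A regulator knockout becomes misleading when the DNA removed includes part of the target or its control region, because activity then falls whether or not the regulator matters. For immediate neighbors, you would map the deletion from its construction primers and rebuild it if it intruded. Your genes are separated by roughly 15 kb, whereas phoB is less than 1 kb long. Its replacement comes nowhere near phoA or the phoA promoter.

1. Take the slope of the linear part of each time course and subtract the reagent blank.

2. Normalize each rate to cell density and the culture volume assayed.

3. Calculate the dependent share as (parent − ΔphoB) / (parent − ΔphoA). The ΔphoA rate accounts for other phosphatases, on the assumption that they contribute equally in all three strains.

4. Repeat the calculation for each independent set of cultures and give the mean and spread.

Describe the result as the PhoB dependence of PhoA activity under your starvation conditions.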